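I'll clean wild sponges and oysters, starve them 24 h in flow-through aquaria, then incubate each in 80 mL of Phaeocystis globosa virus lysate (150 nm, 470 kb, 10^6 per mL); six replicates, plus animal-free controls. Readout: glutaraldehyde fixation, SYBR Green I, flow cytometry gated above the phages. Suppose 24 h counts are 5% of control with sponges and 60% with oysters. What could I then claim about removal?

SYBR Green cytometry counts DNA-containing particles in the water, and this large-genome virus stains brightly enough to separate from most phages. The animal-free controls account for spontaneous decay and losses to the vessel.

Provided the replicates agree, I could claim net removal of 95% of free virus particles by sponges and 40% by oysters in 24 h. Assuming exponential loss, that corresponds to average clearance of roughly 10 and 1.7 mL per animal per hour. Sponges therefore removed more per individual under these conditions, and tissue weights would allow comparison per gram. I would describe this as removal from the water, since digestion and infectivity are separate measurements.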